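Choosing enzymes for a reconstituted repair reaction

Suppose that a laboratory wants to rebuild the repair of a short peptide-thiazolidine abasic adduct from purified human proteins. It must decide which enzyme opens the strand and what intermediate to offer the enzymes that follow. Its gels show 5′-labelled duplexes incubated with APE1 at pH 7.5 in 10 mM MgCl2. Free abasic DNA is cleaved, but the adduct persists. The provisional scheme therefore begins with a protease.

The telling detail is that every gel comes from reactions containing 10 mM magnesium. That level suppresses incision of this adduct even by micromolar APE1, so the scheme may omit a direct first step.

Settle the incision question before selecting other proteins. Run freshly annealed substrate at 30°C in the original buffer and under nucleotide incision conditions, meaning pH 6.8 and 0.1 mM MgCl2 after allowing for carried-over EDTA. Vary APE1 from 0.1 to about 600 nM and follow the adduct band for 40 minutes. The reaction is slow and typically saturates by about 20 nM, beyond which only longer incubation helps. Controls without enzyme, and with 10 mM EDTA replacing magnesium, reveal spontaneous loss.

Next, move the label to the 3′ end. A downstream fragment migrating more slowly than the ordinary abasic product indicates that the peptide survived the cut. If it appears and adduct loss exceeds the controls, the intermediate to offer later enzymes is a nick with the adduct on its 5′ end. This supports a route in the stated buffer, but does not establish repair in cells or incision of intact protein crosslinks.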